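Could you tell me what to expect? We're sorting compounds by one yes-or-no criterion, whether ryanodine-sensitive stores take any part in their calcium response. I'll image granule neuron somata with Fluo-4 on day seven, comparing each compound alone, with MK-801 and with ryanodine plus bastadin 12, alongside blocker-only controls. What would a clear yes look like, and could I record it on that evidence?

Expect a rise that shrinks sharply or disappears under store blockade. It may well be untouched by MK-801.

Your design does resemble a risky one, since both inhibitors are judged in a single compartment and will overlook the same events outside it. Somata can give that very pattern while considerable calcium enters through NMDA receptors, probably along neurites. But this misleads only when someone takes the agreement to mean that stores are the sole source.

You are asking whether stores take any part. A compound that draws on stores and also drives influx earns the same yes as one that draws on stores alone, so finding influx couldn't change your entry. Go ahead with somatic imaging, subtract your matched controls, and record a yes wherever store blockade reproducibly removes the rise.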